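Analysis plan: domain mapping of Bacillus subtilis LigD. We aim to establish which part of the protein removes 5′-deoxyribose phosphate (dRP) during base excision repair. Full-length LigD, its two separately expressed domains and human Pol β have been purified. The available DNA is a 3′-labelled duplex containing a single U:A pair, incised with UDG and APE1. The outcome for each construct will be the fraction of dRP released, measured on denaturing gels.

Lyase assays customarily omit metal and nucleotide, but that leaves a one-nucleotide gap which LigD, unlike Pol β, needs filled before release becomes detectable. Because isolated domains may be unable to fill it, we will compare constructs on a pre-filled nick. Two adjacent strands will cover the template completely, with the 3′-labelled downstream strand carrying an extra, unpaired, 5′-phosphorylated deoxyuridine that UDG converts to dRP. Full-length protein will also be tested on the incised duplex with 0.6 mM MnCl₂, with and without 10 µM dTTP. No construct will be scored inactive from unfilled DNA.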